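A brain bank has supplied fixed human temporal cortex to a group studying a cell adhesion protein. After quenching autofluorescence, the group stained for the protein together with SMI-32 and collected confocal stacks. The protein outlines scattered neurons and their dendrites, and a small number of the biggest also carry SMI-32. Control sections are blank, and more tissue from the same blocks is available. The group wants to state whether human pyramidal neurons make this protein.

Most people would first reason that SMI-32 cells are usually pyramidal, so the double-labeled ones probably are too. That holds only if the protein samples SMI-32 cells without regard to type, which is the very thing in question.

A cell becomes double-labeled by passing two filters. The first, SMI-32, admits many pyramidal neurons and, at least in macaques, a few large multipolar neurons that are probably interneurons. The second admits only cells containing the protein. If the protein is restricted to interneurons, the second filter removes every pyramid and leaves just the rare exceptions. The result is a few big, truly double-labeled cells with blank controls, exactly as sparse pyramidal expression would appear. These cells must therefore remain "of undetermined type," since even "putatively pyramidal" claims too much.

The two explanations differ chiefly in the shapes they predict and in whether overlap survives a change of marker. The procedure follows from that.

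First, inspect the whole protein-positive population. Multipolar cells scattered among unlabeled pyramids favor the interneuron explanation.

Second, trace double-labeled dendrites to their cell bodies. Accept pyramidal shape only with a pyramidal soma and one dominant dendrite running toward the pia. Score several similar radiating dendrites as multipolar, and do not classify fragments.

Third, pair the protein with neurogranin or CaMKIIα in the same area. Only pyramidal expression predicts renewed overlap.

Fourth, use the original antibody and protocol for the protein, because a weaker stain could imitate a negative result. If host species forces a substitution, verify that the big cells still show.

Fifth, stain for GAD67 and parvalbumin, preferably in the SMI-32 cells themselves. Only direct labeling justifies "GABAergic," while a GAD67-negative soma settles nothing.

Conclude "pyramidal" when shape and the independent marker both favor it, and "multipolar neurons, probably interneurons" when both go against it. Otherwise report the matter as unresolved. The macaque evidence is slim, so these checks must establish what holds in human tissue.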